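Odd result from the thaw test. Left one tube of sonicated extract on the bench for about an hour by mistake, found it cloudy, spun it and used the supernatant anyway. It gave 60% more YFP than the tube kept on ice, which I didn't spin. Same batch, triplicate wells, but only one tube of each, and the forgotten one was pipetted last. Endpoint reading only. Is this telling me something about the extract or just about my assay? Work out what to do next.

It could well be the extract, since a warm hour resembles a run-off incubation and spinning removes inhibitory debris. Run-off can partly rescue over-sonicated extract, so I'll check this batch's joules per ml. But with one tube each, I can't rule out aliquot variation or pipetting order.

- I'll pool fresh aliquots and compare ice against an hour on the bench, each spun and unspun (12,000 g, 10 minutes, 4°C), with three tubes per condition.
- I'll randomise order and wells, start everything together by adding DNA last, and read kinetics with no-DNA blanks.

If both spun groups improve, I'll add a spin. If warming helps, I'll try a 30 to 60 minute run-off at 37°C plus a spin. Before adopting it, I'll test another batch at full and half sonication energy, with and without run-off, since gentler lysis alone may do better. If everything matches, it was probably handling or an odd tube, and I'll keep my protocol.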